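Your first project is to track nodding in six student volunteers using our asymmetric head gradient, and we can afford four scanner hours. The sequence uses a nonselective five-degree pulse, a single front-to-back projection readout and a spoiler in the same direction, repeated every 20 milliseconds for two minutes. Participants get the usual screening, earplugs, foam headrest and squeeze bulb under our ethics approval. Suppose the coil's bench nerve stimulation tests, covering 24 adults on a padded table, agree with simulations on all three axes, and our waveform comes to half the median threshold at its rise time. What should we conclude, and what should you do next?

Half the median threshold is a reassuring margin, particularly with measurements and simulations agreeing on the axis I will use. It doesn't promise that nobody will feel anything, since thresholds vary and nodding shifts the face relative to the windings. Still, small nods seem unlikely to use up a factor of two, and an occasional tingle is what the squeeze bulb is for. The foam and the bench padding are both insulators, so that difference shouldn't matter.

The gradients do more than encode and spoil, though. Repeating in one direction every 20 milliseconds, they produce a 50 Hz field component, and the retina responds to slow fields that peripheral nerves ignore. An asymmetric coil can put appreciable field at the eyes, so faint flicker is conceivable, and the bench result doesn't address it. With brief lobes of ordinary amplitude, I expect that component to be a few millitesla at most, probably below perception. Heating from five-degree pulses should be negligible, and the noise is covered by the usual hearing protection.

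The pulse worries me more for the measurement. Being nonselective, it excites whatever neck and shoulder tissue the RF coil reaches, where this gradient is no longer linear. That fairly stationary signal could overlap the head's projection and shrink the apparent movement. A nod is also a rotation, so one front-to-back profile should give its timing more reliably than its angle. Neither problem prevents tracking, but I would want to see that nods stand clear of breathing and swallowing.

I conclude that nerve stimulation is unlikely and that we can proceed with the waveform unchanged under the existing approval. I'll book six forty-minute slots, start the first with a short run of stillness and cued nods, and inspect those profiles at the console. If the nods show clearly and the volunteer is comfortable, I'll complete all six as planned.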